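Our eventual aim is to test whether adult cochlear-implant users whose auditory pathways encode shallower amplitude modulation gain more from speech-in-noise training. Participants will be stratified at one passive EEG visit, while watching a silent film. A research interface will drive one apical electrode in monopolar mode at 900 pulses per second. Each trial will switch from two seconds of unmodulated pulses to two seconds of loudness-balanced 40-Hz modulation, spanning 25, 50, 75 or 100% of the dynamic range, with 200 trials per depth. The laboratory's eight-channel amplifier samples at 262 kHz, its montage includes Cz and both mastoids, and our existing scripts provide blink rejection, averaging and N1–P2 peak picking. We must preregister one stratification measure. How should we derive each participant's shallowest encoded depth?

The design offers two possible readouts, an N1–P2 complex at the switch and a 40-Hz steady-state response during modulation. With only four depths, the measure must remain detectable near 25% or participants will bunch at the deep end.

The existing scripts favor N1–P2, but that complex responds to any noticeable change, including a residual loudness step. Balancing reduces that cue, leaving one probably small transient per trial in someone attending to a film. An absent peak at shallow depths could therefore mean weak change detection despite intact encoding. The steady-state response accumulates over 400 seconds per depth in one narrow frequency bin, which should give better sensitivity. Blinks contribute little there, muscle activity is not phase-locked, and the film should limit drowsiness.

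However, that bin registers any voltage locked to the modulation, including the implant's own pulses. Monopolar artifact is large, grows with depth and survives averaging, so it could imitate excellent encoding. What matters is whether it can be removed here.

At 900 pulses per second, pulses arrive 1.11 milliseconds apart. An ordinary amplifier would smear them together, but this one takes about 290 samples per interval. That should resolve each pulse and its decay, allowing interpolation between late, clean samples while preserving a 25-millisecond neural cycle. Lingering tails remain a risk, especially beside the implant, so the opposite mastoid is the better reference.

I would preregister the 40-Hz steady-state threshold from Cz against the contralateral mastoid, after interpolating across each pulse and discarding the first 300 milliseconds of modulation. Threshold is the shallowest depth passing a Hotelling test across trials at 0.05, with all deeper depths also passing and nonresponders ranked last. My one validity check would require amplitude and phase to stabilize as the interpolation window lengthens, with failures marked unmeasurable. I am fairly confident this will stratify better than N1–P2, though less sure every implant will yield clean data.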